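Glance at two fluorescent calcium sensors performing alike in a test tube, and you might call them interchangeable. But the usual buffer leaves out magnesium, which cells have in plenty. Magnesium raises the resting glow of some variants more than others, so apparent equals can perform very differently in use.

Now take tuberculosis bacteria with a broken methionine-making enzyme. On ordinary medium, they withstand sulfonamides much as normal strains do. Supply vitamin B12, which represses their spare enzyme, and they become much more vulnerable. Each standard test has left out the ingredient that makes a difference count.

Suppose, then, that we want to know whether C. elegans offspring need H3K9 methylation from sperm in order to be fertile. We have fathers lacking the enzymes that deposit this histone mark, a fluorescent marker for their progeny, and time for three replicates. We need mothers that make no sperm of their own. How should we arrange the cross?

Notice that we are about to choose the surroundings in which a difference must show. Our two kinds of sperm are the two sensors, or the two bacterial strains, and the mother is the buffer or medium. Pick her for convenience, and we may overlook a real contribution. Here, though, we have no known ingredient to add, so we must try several backgrounds.

A neighbouring mark suggests where to begin. Sperm lacking H3K27me3 reportedly cause sterility only when mothers are both mes-3/+ and fem-2(ts). The mutation that prevents selfing apparently also sensitizes, by an unknown mechanism. Whether it does so for our mark is untested.

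So include those mothers, feminized at 24 °C, beside fog-2 mothers with the same temperature history. Give each marked and unmarked sperm, and rear offspring at 15 °C. As a positive control, cross the mes-3/+; fem-2 mothers to mes-3 homozygous fathers, which leaves even heterozygous offspring mostly sterile. If our own broods are fertile, we question maternal genotype and temperature before saying that the embryo's genes rescued them.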